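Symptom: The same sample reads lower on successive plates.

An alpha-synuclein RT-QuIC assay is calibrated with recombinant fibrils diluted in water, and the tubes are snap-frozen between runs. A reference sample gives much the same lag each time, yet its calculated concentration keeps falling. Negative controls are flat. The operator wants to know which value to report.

This pattern can arise when the standards speed up. Each return to the cold risks shortening their lags, most strongly in the weakest water dilutions, so an unchanged sample appears to lose seeds. A constant correction cannot undo the altered slope.

Report values from a rerun with standards freshly diluted from single-use concentrate. Include the old series to confirm the cause, as preparations may differ. For cerebrospinal fluid samples, dilute in seed-negative fluid, where thawing has no obvious effect. That fluid can accelerate or suppress seeding, so spike several donors' fluid equally and regard cross-donor values as approximate.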